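Can a protein be plentiful and still leave a blank lane on a blot? It can. An antiserum raised against a bare peptide near one end may overlook molecules carrying a fatty acid there, possibly because the fat hides the binding site. More generally, a detector reports only those versions of its target that display what it recognises.

Now let's visit the pathology lab.

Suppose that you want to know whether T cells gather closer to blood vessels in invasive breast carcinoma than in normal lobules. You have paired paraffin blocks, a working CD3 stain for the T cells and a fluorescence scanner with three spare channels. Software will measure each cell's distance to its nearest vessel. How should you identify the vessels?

Notice that you must find the same object in two biological states. If its appearance changes between them, one probe will give you two unequally complete maps. The vessels correspond to our protein, and their marker patterns to its two forms. Reach for the customary CD31, and lobular T cells may seem far from vessels that lie right beside them. You could announce clustering in cancer that isn't there.

Here the difference concerns which proteins are expressed, and no analogy could tell you which. Most normal lobular capillaries can display CD36 while CD31 and von Willebrand factor go undetected. Carcinoma vessels generally have CD31 and little CD36. Laboratories disagree on this, so test it on your blocks. Give CD36 and CD31 a channel each, and use vimentin to help exclude CD31-positive plasma cells. Remove fat cells by shape, confirm in a pilot that CD36-only structures hold red cells within a laminin sheath, and measure to the nearest validated vessel bearing either marker.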